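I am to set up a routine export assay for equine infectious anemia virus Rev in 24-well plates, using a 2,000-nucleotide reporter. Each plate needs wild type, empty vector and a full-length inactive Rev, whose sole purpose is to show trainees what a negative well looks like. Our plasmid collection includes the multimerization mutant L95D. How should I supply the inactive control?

A mutant labelled with a single defect makes me cautious. Functions share structure, so one substitution can spoil several, and the one on the label then seems more necessary than it is. That is true of L95D, which loses nuclear localization along with self-association. It would make a reporter this short appear to need multimerization when it may need very little. To study that question I would want L95D with a C-terminal SV40 localization signal, or E109K.

But the error arises only when someone assigns the failure to a mechanism, and these wells assign it to nothing. They just have to be negative. Unmodified L95D is essentially inactive on short and long transcripts alike, whereas either alternative could export my reporter.

I will take L95D from the collection, transfect it at the same dose as wild type, and label the wells "inactive Rev".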